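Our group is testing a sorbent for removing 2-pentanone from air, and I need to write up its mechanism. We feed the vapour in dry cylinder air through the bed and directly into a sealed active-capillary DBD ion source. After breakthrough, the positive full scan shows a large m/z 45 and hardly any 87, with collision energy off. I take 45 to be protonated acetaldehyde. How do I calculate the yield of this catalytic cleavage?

Do not calculate a yield yet, since unchanged pentanone can give that spectrum. In such dry gas, proton transfer can persist through an m/z 29 reagent, most likely N₂H⁺, instead of giving way to NO⁺ attachment. It releases upwards of 300 kJ/mol, turning MH⁺ into the fragments normally seen after collisional activation, notably 45. That explanation is inferred, so test it by bypassing the bed. If 45 persists, it does not demonstrate catalysis. Next, add steadily humidified air downstream of the bed, calibrate both compounds and count only acetaldehyde exceeding the bypass level.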